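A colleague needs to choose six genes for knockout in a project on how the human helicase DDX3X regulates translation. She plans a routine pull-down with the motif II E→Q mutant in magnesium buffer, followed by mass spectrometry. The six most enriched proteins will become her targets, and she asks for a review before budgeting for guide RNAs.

Her shortlist could omit the partners she most wants. E→Q stabilizes Vasa's complex with Siwi but weakens Ago3 recovery by DDX43, even though that mutant locks onto RNA with ATP.

She should begin with wild-type DDX3X, exchanging magnesium for 1 mM EDTA at lysis and leaving out ATP. This benefits both of those complexes in one silkworm line, though DDX3X may differ. She also needs magnesium plus ATP or AMP-PNP, because nucleotide secures some partners and expels others. I recommend tag-only controls for both buffers and choosing the knockouts from both lists.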